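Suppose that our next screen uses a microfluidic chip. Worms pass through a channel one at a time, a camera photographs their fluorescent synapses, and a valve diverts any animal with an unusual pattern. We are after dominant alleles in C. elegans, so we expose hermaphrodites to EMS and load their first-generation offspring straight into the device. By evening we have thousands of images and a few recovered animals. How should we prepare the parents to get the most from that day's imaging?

EMS lesions turn into mutations after an unpredictable number of cell divisions. Treat the customary late L4 or young adult, and the change may appear in only part of an offspring. Your camera sees mutant neurons, but the germline may be normal.

So synchronize the parents and treat them around L2, leaving time for mutations to become fixed before gametes form. You might predict huge families of identical mutants, but the lag usually keeps them small. The case is firm against adults and weaker against L4s. Check it yourselves by imaging each candidate's progeny.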